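Dear colleague,

Staining for NG2 alongside a division marker is meant to count the multiplying precursors of the brain's myelin-producing cells. Unfortunately, dividing microglia, the local immune cells, can take the same stain and have a similarly branched outline. After irradiation they divide more, and their activity gets entered in the precursors' account.

Likewise, driving the enzyme Cre from the BCMA gene ought to tag only a mouse's antibody-secreting cells. It tags the entire body, probably because the gene is briefly active in the early embryo and the tag is inherited. Both tools meet a cell state that their reputation never covered, which brings me to your project.

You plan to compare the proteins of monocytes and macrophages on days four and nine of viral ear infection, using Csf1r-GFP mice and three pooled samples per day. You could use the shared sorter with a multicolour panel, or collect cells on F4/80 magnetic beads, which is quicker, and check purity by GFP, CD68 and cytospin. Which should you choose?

The beads would trust F4/80 as others trust NG2 or BCMA, and the second week of infection is your unexamined state. By then Ly6G+ cells have overtaken the monocytes. Like the microglia, they would contaminate one group much more than the other, and you would read their proteins as macrophage maturation. A direct reporter solves the Cre labelling problem, but yours is already direct, and these cells really express it.

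Take the sorter. The Ly6G+ cells probably have no monocyte ancestry, yet can be F4/80+, GFP+, CD68+ and mononuclear, so a mixed preparation could pass every purity check you propose. Gate CD11b+ singlets, discard those bearing CD19, CD90 or NK1.1, and stain Ly6C together with Ly6G, using 1A8 rather than Gr-1. Collect your macrophage-marker-positive cells from the Ly6G− fraction, keep Ly6C+Ly6G+ cells in their own tube, and, if possible, verify both gates in separate CX3CR1 reporter mice.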